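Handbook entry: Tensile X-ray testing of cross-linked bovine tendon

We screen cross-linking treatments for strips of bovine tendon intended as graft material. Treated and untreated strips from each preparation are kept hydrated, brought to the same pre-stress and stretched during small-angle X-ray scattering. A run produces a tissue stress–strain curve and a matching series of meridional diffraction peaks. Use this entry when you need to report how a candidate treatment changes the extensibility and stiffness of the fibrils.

The peaks come from the axial repeat of collagen, D, and move as the fibrils lengthen. Fibril strain is normally (D − D₀)/D₀, where D₀ is the repeat at pre-stress. Because D₀ is recorded after treatment, the chemistry may already have changed it.

1. Compare D₀ between groups before normalising anything. In rat-tail tendon, concentrated methylglyoxal can remove 1–2 nm, much of the native extension to yield. That evidence is limited and may not transfer to our reagents or tissue, so judge your own shift against your own controls' extension. If it is negligible, use ordinary strain.

2. If D₀ differs, plot stress against absolute D for every strip. A strip that starts shorter shows more strain on reaching the same period. Plotting D − D₀ preserves this offset, while borrowing the control D₀ can give negative strains under tension.

3. Read D at tissue yield, using a 0.2% strain offset so that endpoints are comparable. Fit split peaks with two Gaussians, since one value cannot describe both loaded and relaxing fibrils.

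4. Report all three terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals, where Δ is treated minus untreated. This separates a shorter start from a longer finish. Claim the latter only when ΔD_yield supports it.

5. Take stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Modulus is this slope times D₀ and so carries a small baseline effect. Where matrix load is negligible, obtain fibril stress by dividing tissue stress by the fibril area fraction of our material.

6. Include preparation batch in the comparisons, because stresses can vary considerably between batches.

7. List percentage strain as a supporting result, since it still describes extension from the mounted state. Do not treat equal D as proof of equal molecular strain.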